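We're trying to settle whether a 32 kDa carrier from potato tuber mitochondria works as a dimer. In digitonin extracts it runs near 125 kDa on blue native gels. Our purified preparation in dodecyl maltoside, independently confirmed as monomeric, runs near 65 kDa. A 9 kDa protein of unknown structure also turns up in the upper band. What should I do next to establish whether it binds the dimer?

First spike tagged, purified monomer into the digitonin extract, because you may not have a dimer. Small membrane proteins travel with lipid and detergent, and changing those can roughly double their apparent mass without adding any protein.

Run the spiked extract, untouched extract and purified carrier together. Add a lane of carrier in matching digitonin and lipid with no other proteins, and repeat at several detergent concentrations. If the monomer moves to 125 kDa both in extract and with lipid alone, that position is no evidence of dimerization. Reject a candidate only after this matching.

Then titrate the purified 9 kDa protein by itself on native and SDS gels. If disordered, it could reach the band as a self-oligomer or push a real complex much higher. Reconstitute it with the carrier, verify what forms, and locate that species under the same conditions. Probe full lanes for both proteins, and claim binding only if co-immunoprecipitation supports the migration match.

These effects have not been consistent across labs, so test their size with your own carrier.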